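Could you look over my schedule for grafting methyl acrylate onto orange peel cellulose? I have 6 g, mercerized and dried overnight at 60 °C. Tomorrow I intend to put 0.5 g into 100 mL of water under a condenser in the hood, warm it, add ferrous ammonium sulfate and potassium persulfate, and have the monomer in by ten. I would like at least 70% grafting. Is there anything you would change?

Put the weighed fiber into its water today, and stir it slowly at room temperature for 24 hours before starting. Mercerized cellulose can be nearly unreactive after drying, probably because its pores have closed. Reswelling can make the difference between a few percent grafting and reaching your target.

Keep the soak water for the reaction and use the two salts in equal molar amounts. With your condenser fitted, air is acceptable. The best soak length is uncertain, so include replicate unsoaked controls and try longer soaks until the yield plateaus.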